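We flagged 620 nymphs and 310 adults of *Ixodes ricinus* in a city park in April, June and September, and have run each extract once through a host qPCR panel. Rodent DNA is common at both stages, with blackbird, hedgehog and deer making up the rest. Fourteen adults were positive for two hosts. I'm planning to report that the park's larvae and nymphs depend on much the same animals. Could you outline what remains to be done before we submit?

Submitting now could credit rodents with feeding nymphs when they fed those ticks as larvae. An adult can retain its larval host's DNA through both molts, and that older meal may be detected about as readily as the newer one, sometimes with nothing else. Your two stages could look similar partly because you are measuring larval meals in both.

First, rename the results. Detections in nymphs identify larval hosts. Every detection in an adult, including a solitary one, becomes "larval or nymphal meal, stage unresolved." Neither Ct values nor known host preferences can settle the stage.

Second, bring every extract up to three replicates, because single runs miss scarce DNA.

Third, keep both hosts in your fourteen adults if negative controls are clean and cross-reactions are ruled out. Two meals can leave two signals. Look for contamination or interrupted feeding wherever an adult exceeds two hosts or a nymph exceeds one.

Fourth, compute shares of detected meals within each stage: a host's detections over all host detections, with each host counted once per tick. Don't downweight blackbirds for their DNA-rich blood, which need not be easier to detect.

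Fifth, compare detection rates and shares for April, June and September. DNA fades after the molt, unevenly among hosts, so a seasonal shift needn't mean feeding changed.

Sixth, challenge your conclusion. With A as the rodent share in adults and L as that in nymphs, rodents' share of nymphal meals is approximately (A − fL)/(1 − f), given comparable cohorts and detectability. Sweep f, the larval fraction of adult detections, widely, rejecting values that make any share negative. Repeat for each host, and claim only what holds throughout.

Don't borrow a fixed f. The laboratory evidence is scant and mixed, and your park may differ. Check your interpretation against nymphs taken from the park's animals.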